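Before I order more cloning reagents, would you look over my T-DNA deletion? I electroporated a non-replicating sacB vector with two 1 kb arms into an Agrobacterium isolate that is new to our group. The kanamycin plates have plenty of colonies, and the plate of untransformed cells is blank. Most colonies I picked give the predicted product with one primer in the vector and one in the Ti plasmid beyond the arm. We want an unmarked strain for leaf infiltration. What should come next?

Junction products like yours arise when a single crossover joins the vector to the target DNA. In strains where that crossover cannot be recovered, extra screening and counterselection are futile, and a replicating donor with separate cassette and backbone colors is worth building. Your primer pair spans the vector and DNA beyond the arm, however, so you already have true integrants. Carry on with ordinary allelic exchange.

1. Purify a few positive colonies on kanamycin.
2. Grow each overnight in broth without antibiotics to allow the second crossover.
3. Plate dilutions on medium containing 10% sucrose.
4. Patch survivors with and without kanamycin, and retain the sensitive ones. Resistant survivors may simply have inactivated sacB.
5. Run PCR with primers outside both arms. The second crossover can give either the deletion or the original sequence, so test several candidates.
6. Sequence the genome to check the deletion and the rest of the Ti plasmid.

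Finally, confirm that galls no longer form, with the parent as your positive control, and test reporter delivery separately. You need no new construct, and this route leaves no scar.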